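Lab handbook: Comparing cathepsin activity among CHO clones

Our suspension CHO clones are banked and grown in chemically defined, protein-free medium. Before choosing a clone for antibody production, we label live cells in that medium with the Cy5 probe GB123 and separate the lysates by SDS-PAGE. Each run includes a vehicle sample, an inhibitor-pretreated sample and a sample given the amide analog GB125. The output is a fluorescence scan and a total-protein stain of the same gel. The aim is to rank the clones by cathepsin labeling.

A hasty ranking would mistake a heavily loaded lane or a denser culture for a real difference between clones, so matching the samples is the main job here.

In serum-grown cultures there is a further concern. Albumin takes up GB123 and GB125 independently of the warhead and remains fluorescent on a denaturing gel, giving a strong band near 66 kDa in both lanes. That band is only weak with the quenched probe GB119. Our medium contains no protein, so this source of signal is absent and the standard procedure applies.

1. Bring all clones to the same viable cell density and growth phase, because culture condition can alter both protease levels and probe uptake.
2. Pretreat for one hour with 50 µM JPM-OEt or 0.1% DMSO. This pair shows which signals depend on protease activity.
3. Add 1 µM GB123 for four hours, and treat a parallel sample with 1 µM GB125 to show which signals depend on the warhead. Leave one sample without probe to reveal any native fluorescence.
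4. Wash, lyse and load equal protein, so that the lanes represent comparable amounts of cells.
5. Scan the full gel below saturation before staining it, because clipped bands hide differences and some stains interfere with fluorescence.
6. Check that the vehicle and GB125 lanes are essentially blank and that JPM-OEt removes most of the GB123 signal. A strong GB125 band cannot be put down to serum in these cultures, so check the reagents and sample handling if one appears.
7. Measure the inhibitor-sensitive bands, expected at roughly 24–35 kDa for cathepsins B and L. Subtract local background and divide by the lane's total-protein signal to correct for loading.
8. Rank the clones by their averages across independent cultures, since one flask may be unrepresentative.

Continue to use GB123. A quenched probe would have no albumin background to reduce here, and it could miss cathepsin B.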